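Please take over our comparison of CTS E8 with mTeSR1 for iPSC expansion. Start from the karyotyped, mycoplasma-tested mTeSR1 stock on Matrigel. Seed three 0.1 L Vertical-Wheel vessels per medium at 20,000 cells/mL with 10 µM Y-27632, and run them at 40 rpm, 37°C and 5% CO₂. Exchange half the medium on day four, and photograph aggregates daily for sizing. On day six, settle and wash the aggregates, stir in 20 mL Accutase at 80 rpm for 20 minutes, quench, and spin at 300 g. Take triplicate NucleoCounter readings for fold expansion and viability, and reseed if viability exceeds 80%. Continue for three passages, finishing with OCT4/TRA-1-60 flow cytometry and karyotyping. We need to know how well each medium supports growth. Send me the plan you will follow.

The two arms begin with different histories. Your stock is accustomed to mTeSR1, so one arm faces only the move into suspension, while the other also faces an abrupt switch to a leaner, albumin-free medium as sparse single cells. Poor early survival in CTS E8 could therefore reflect the switch. Later passages might show recovery, but the 80% viability rule could eliminate that arm first, and any survivors would already have passed through a bottleneck.

The harvest introduces another possible bias. Counting after washing, Accutase and centrifugation measures growth multiplied by recovery. Identical handling does not guarantee identical recovery, because the media may produce aggregates of different size and fragility. Small aggregates can be lost during settling, large ones can resist digestion, and destroyed cells disappear without necessarily lowering measured viability. Photographs and repeated readings of the final suspension would not quantify those losses.

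I also considered the sparse feeding, since FGF2 decays at 37°C and lactate accumulates. The low seeding density limits early metabolic demand, however, and how well each formulation lasts is part of its performance in your process. The same applies to shear protection from albumin, so I would leave feeding, agitation and composition alone. Final flow cytometry and karyotyping should reveal substantial differentiation or gross chromosomal changes.

I will follow your three-passage plan with two changes. First, I will split the stock and grow it on Matrigel for three passages in each medium in parallel, so both arms enter the vessels adapted and at matched passage number. Second, before each harvest I will take a well-mixed aggregate sample and count total nuclei after lysis on the NucleoCounter, reporting growth separately from recovered viable yield. I am fairly confident that unequal adaptation risks understating CTS E8 performance. I am less sure that recovery will differ, but the extra count will show whether it does. The conclusion will apply to this line under this feeding schedule.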